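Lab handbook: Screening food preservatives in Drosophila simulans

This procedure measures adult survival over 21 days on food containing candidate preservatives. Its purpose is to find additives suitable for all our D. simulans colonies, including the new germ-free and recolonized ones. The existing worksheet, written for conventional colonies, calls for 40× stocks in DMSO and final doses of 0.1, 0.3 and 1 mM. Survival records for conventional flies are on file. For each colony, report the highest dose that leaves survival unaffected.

Replace the worksheet's dilution before preparing food. A 40× stock gives 2.5% DMSO, which can kill germ-free Drosophila within days while sparing conventional adults. You could therefore reject a safe preservative. Adding a solvent-free control would expose those deaths, but the dose series would still be lost.

1. **Set DMSO at 0.25% or less.** The most sensitive colony determines what the whole screen can use.

2. **Recalculate the stocks.** Stock concentration equals final dose divided by solvent volume fraction. Dividing by 0.0025 gives 40, 120 and 400 mM. Use 250 µL per 100 mL of food, so that the doses stay unchanged.

3. **Dissolve the strongest stock completely before filter sterilization.** A filter removes undissolved preservative and silently reduces the dose. If solids remain, lower the top dose, disperse the compound directly in food, or validate another vehicle. More DMSO is allowed only after that level passes a germ-free test.

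4. **Pilot vehicle against solvent-free food in germ-free adults.** Use the screening diet, ideally for all 21 days, because a short test can miss late deaths. Count the sexes separately, since lethal doses of chemicals can differ about twofold either way.

5. **Apply one solvent level to every dose and colony.** Rerun the conventional flies, because the filed records used a different vehicle concentration.

6. **Give each colony both vehicle and solvent-free controls.** Restoring bacteria does not guarantee tolerance, and recolonized flies can fare worse than germ-free ones even on 0.25%.

7. **Read the controls first.** If vehicle survival falls behind in any colony, reduce DMSO and repeat. Otherwise, judge each dose against that colony's vehicle control, which separates preservative effects from baseline differences.

These solvent figures rest on one fly strain, and no exact toxic threshold is known. Step 4 is how you find out whether they suit our D. simulans.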